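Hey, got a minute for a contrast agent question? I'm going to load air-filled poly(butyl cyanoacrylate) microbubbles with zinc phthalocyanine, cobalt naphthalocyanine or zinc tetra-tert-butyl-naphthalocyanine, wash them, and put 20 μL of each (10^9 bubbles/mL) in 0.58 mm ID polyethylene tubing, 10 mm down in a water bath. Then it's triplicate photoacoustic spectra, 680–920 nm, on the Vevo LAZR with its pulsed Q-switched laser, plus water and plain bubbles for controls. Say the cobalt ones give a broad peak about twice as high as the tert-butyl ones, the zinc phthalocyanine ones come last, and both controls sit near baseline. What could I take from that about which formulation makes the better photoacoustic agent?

I'd start with what a tube phantom assumes. It suits dissolved dyes, which stay evenly distributed and let sound escape. Bubbles float and attenuate ultrasound strongly, and at 10^9/mL, even 0.58 mm could hide much of the signal from the tube's far side. Plain bubbles can't reveal that loss, since they generate almost nothing to attenuate. Still, with similar sizes, counts after washing and time since mixing, the loss should be largely shared, so I doubt it would create a twofold gap.

The method also assumes that the sample survives the scan. Could the pulses bleach the dye or damage the shells? To explain the gap, the tert-butyl formulation would have to lose about half its signal relative to cobalt before its peak was recorded. These dyes are fairly robust, and the illumination is unfocused, so I think that unlikely in a short scan. Agreement between successive sweeps of one filling would make it less likely still.

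Then I wonder whether the window treats each dye fairly. Monomeric zinc phthalocyanine peaks near 670 nm, so you may see only its flank, which could easily account for last place. That limits claims about the dye itself, but is a real disadvantage on this instrument. Both naphthalocyanines absorb within the window.

I'd take the cobalt formulation as the best photoacoustic emitter of the three over 680–920 nm, giving about twice the tert-butyl signal at this bubble concentration. That makes physical sense, because cobalt promotes rapid conversion of excitation into heat, whereas zinc dyes can divert energy into fluorescence and long-lived triplets. I wouldn't call it twice as efficient per molecule, since loading and aggregation also contribute. I'd take cobalt forward, measure dye per bubble, and check that its advantage and ultrasound contrast persist at working dilutions in blood.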